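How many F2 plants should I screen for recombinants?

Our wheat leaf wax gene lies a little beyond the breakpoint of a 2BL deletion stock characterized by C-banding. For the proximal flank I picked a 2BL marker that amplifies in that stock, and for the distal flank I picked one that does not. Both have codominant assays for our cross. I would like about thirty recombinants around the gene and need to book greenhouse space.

First confirm that those markers flank the gene, or no population estimate will help. A nominally terminal deletion can retain a hidden distal fragment, as 4AL-13 does, so both could be distal.

Score them on at least two independent, less deleted lines, one broken just beyond yours. Keep the proximal marker only if all retain it. Otherwise, retest and place it using the other lines. Derive breakpoint order from the nesting of markers, treating published fraction lengths as provisional. Then check both flanks on a genetic map and size the population from their recombination fraction.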